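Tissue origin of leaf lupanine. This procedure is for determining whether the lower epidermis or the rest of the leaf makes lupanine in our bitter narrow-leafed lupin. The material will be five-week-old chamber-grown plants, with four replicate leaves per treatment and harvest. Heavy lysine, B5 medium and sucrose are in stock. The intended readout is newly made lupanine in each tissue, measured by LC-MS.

1. Detach the leaves and leave them unpeeled during feeding. Lower epidermis incubated in B5 with 2% sucrose and labeled lysine loses nearly all its alkaloids inside six hours, which could disguise a producing tissue. Both this loss and the procedure below are known from one high-alkaloid cultivar.
2. Stand the petioles in 5 mM ¹³C₆,¹⁵N₂-L-lysine in water, topping up to keep the supply continuous. Give controls unlabeled lysine to reveal background signals. This route works for lupanine, though it has not been shown to outperform peel feeding.
3. Take replicates at 0, 6, 10, 18 and 24 hours, so that you can see where label accumulates first. Downstream alkaloids label only weakly over this period and may not be located.
4. Remove the lower epidermis and freeze it and the remainder immediately in separate tubes, preserving their contents at harvest. Record that the remainder includes upper epidermis, which resists peeling.
5. Quantify labeled and unlabeled lupanine. Divide labeled by total and multiply by 100 for percent labeling. The peel should lead in both labeled product and percentage from around 10 hours.
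6. Quantify labeled lysine in each fraction, because unequal delivery of precursor might account for the lead.
7. Perform qPCR for biosynthetic genes on freshly frozen fractions, and image leaves by mass spectrometry at 6 and 10 hours. Feeding alone cannot distinguish local production from rapid import.

Why do incubated peels lose their alkaloids? The cells might die, metabolize the compounds or export them, or the compounds might wash passively out of healthy cells. None of these explanations is established. Peel feeding may therefore succeed under other conditions, and labeled product from a mesophyll-free peel remains valid evidence that it can work alone. The uncertainty does not alter our procedure, which avoids incubating peels altogether. Feed the whole leaf, then peel and freeze.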